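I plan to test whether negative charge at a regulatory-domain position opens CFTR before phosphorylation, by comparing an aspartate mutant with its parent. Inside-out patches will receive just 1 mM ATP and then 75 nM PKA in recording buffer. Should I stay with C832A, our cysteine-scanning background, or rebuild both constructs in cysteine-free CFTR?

Reusing a stock raises the question of what comes along with it. A fly control can be short-lived, probably from a resident virus, and so flatter every mutant compared with it.

C832A can mislead too, probably through its remaining cysteines. MTSES can inhibit it irreversibly, and MTSET can produce a lasting threefold rise with no engineered cysteine present. That varies between labs, so check it in any future labeling work.

Both effects require a thiol reagent, however, and your charge is genetically encoded. Nothing you apply will label those cysteines. Stay with C832A, record three minutes in ATP, add PKA, and compare the fraction of current present before PKA in mutant and parent.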